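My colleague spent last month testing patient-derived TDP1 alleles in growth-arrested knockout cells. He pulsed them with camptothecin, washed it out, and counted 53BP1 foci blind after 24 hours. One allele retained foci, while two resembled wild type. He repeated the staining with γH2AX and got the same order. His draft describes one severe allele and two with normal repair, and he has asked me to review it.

Calling two alleles normal could clear the very one that leaves the most breaks. Foci show where a cell is signaling damage, and that signal can subside in a particular genotype although the DNA remains broken. Blinding does not address this, and γH2AX belongs to the same pathway as 53BP1.

The essential revision is a neutral comet assay on every allele, plus wild type and empty vector. Testing only the severe allele would leave the doubtful claims untouched.

He should sample before treatment, at washout, and a day later, with vehicle controls and foci at a matching, nonsaturating dose. After embedding and lysis, slides should run for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. The new order should rest on vehicle-subtracted mean tail moments at 24 hours from at least three independent experiments. Premature chromosome condensation can check any conflict.

How often foci misorder alleles is unknown, so his conclusion may survive. Until he checks, the draft can claim only that two alleles clear their foci.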